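Dear student,

Can a test fail because you gave it too much to work with? A water-repelling antibacterial peptide can hold back bacteria around a hole in agar when applied sparingly, yet leave them growing to the edge when applied lavishly. That reversal remains unexplained.

Similarly, an ethanol extract of a plant, diluted into culture medium, can damage intestinal cell membranes at modest doses and appear safe at the highest. Possibly its harmful constituents precipitate. Either way, testing a poorly soluble material only at the top of its range misses what it does lower down.

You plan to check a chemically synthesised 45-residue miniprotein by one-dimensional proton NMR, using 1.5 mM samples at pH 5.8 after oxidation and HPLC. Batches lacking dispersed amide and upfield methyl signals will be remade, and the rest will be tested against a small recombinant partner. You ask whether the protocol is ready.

Your 1.5 mM sample is the top dose, and those outlying signals are the effect that might go missing. Here we have a known mechanism: aggregation slows tumbling and broadens rigid residues' lines. In HSQC spectra this can make folded domains resemble random coils. I suspect the same risk for your miniprotein, in which case you would remake good batches.

Please add a check before calling any batch unfolded. Record it again at about 20 µM with many more scans, then with CHAPS in increments to about 10 mM. Those are only starting values for your molecule. CHAPS's own protons will obscure the methyl region, so watch the amides, where dispersed signals should emerge if these conditions free a folded species. Detergent may also get in the way of binding, so make the partner with ¹⁵N and record its HSQC without CHAPS, before and after adding a slight excess of miniprotein. Compare intensities as well as positions.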